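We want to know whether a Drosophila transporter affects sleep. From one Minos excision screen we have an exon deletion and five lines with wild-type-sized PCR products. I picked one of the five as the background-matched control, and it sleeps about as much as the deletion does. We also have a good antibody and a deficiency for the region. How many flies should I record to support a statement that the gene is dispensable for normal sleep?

Before choosing a sample size, establish that your control makes the protein. A Minos line can lose the whole element, keep its exons and still have no detectable product, possibly through a small intronic change far from your primers. You would then be comparing two mutants, and extra flies would only make the wrong answer more convincing. This is known from a single allele, so I can't give you odds, but staining will check it.

Stain brains from all five lines alongside wild type and a confirmed null. From unsaturated images, take S as mean intensity minus background, and calculate (S_line − S_null)/(S_wildtype − S_null). Choose a control that falls within the variation among wild-type animals and behaves normally.

Keep any line that is reproducibly low. Test it over the deficiency against the matching heterozygotes, and try cDNA rescue. If it fails to complement, sequence the whole locus, introns included, against the parental chromosome. It may be a useful second allele.

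Then repeat the sleep comparison, using the verified control's variability to size the experiment.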